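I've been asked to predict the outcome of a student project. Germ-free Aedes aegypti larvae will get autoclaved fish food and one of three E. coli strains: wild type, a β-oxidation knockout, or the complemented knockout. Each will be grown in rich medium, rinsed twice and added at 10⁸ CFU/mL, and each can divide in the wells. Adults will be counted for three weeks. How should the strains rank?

My first thought is that the knockout comes last. But that assumes the tested function is the only source of its benefit, and a lot of prepared material goes in at the start. If a need is already satisfied, restoring one way of satisfying it changes nothing. I remember that directing a methylating enzyme to a methylation-dependent reporter in leaves can have no visible effect, probably because the plant has done the job first.

What could do the job first here? The larvae eat bacteria, and rinsing leaves the cells' rich-medium nutrients inside them. That meal probably covers for the missing pathway. The mechanism isn't proven, but β-oxidation knockouts can look just like wild type at this density. So I predict a three-way tie, which the student would misread as a dispensable pathway.

I'll recommend starting at 10³ CFU/mL, where substantial defects can emerge. For 20 mL, that means diluting a 10⁹ CFU/mL suspension 10,000-fold, including 200 µL, and plating to verify the dose. In case the knockout struggles to establish itself, we'll count CFU in the water over time and in washed larvae, including fourth instars. The original 10⁸ wells can stay, on identical rations, as the rescue comparison.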